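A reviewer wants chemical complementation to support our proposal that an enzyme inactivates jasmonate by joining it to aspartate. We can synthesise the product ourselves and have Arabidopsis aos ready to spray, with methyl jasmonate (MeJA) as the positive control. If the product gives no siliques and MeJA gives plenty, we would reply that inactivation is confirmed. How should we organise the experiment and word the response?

Your reply depends on showing that an active conjugate could have passed this test. Include jasmonoyl-isoleucine (JA-Ile) in the first run, applied just as the aspartate product is, with equal dose, vehicle and frequency. Although JA-Ile is the active hormone, spraying a homemade batch on aos restores practically no fertility. MeJA works reliably, so your proposed argument could equally "confirm" that attaching isoleucine inactivates jasmonate.

Keep the MeJA plants in their own chamber to contain the vapour, and present their silique counts beside those for JA-Ile, your product and vehicle. Do not offer flower metabolite measurements as validation, because sprayed conjugates and their metabolites are found in flowers that remain essentially sterile.

If JA-Ile rescues reproducibly and your product fails, tell the reviewer that the product did not complement under conditions in which an active conjugate did. If both fail, rest the inactivation proposal on your other evidence and write, "The complementation test was inconclusive because identically applied JA-Ile did not reproducibly restore fertility."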